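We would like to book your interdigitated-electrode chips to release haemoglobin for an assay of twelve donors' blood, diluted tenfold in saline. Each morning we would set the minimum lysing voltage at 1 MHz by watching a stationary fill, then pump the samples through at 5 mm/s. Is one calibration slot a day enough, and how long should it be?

Before we fix the timetable, notice that you would calibrate at rest and work in motion. Where a force herds objects into its own weak spots, resting objects get a much milder exposure than those swept past the strong ones. Your resting cells will gather over the electrode centres by negative dielectrophoresis and survive settings that destroy flowing cells. You could spend every slot chasing an endpoint, and eventually mistake heat damage for it.

Please book one longer session first, to map voltage against speed under continuous flow, including your 5 mm/s. At each speed, begin at 20 Vpp, allow several transit times, and lower by 1 V until cells entering the inlet start appearing at the outlet. Allow for cooling pauses, since the outlet must stay well under 50 °C. A short daily slot can then confirm the chosen setting, with the pump running and an effluent count.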